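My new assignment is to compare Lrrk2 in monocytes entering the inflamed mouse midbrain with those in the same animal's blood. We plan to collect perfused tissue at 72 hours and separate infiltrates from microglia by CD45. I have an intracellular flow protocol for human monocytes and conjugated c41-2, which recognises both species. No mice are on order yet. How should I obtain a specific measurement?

I'm inheriting conditions that were adequate for another kind of cell. Whenever that happens, a weaker response may stay under the threshold and pass for no response. Embryonic neurons do this on stripes of guidance protein: a dose that repels one population leaves another looking indifferent, though it gathers on stronger stripes.

Mouse monocytes could be my apparently indifferent population. In culture, mouse macrophages have around 20% of the human LRRK2 level. With wild types, both brain and blood might read like knockouts, hiding any rise on recruitment.

Since scarce protein is the likely limit, trying other clones is a poor bet. What I can raise is expression. I'll order mouse Lrrk2 BAC transgenics (JAX 012466), which make the unmutated protein at human-like levels from its own promoter, plus knockouts and a few nontransgenic littermates. After optimizing on spleen, I'll subtract the knockout median separately for each population and tissue, then compare brain with blood, labelling the result as overexpression.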